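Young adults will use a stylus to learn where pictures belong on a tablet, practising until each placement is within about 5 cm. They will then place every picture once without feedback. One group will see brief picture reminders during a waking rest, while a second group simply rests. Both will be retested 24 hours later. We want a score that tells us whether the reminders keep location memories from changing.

Let T be a picture's true position. Approximate training leaves an offset b, so the baseline placement is B = T + b. The next day's placement is D = B + m, where m is the movement between tests.

Offsets persist under these conditions: about three quarters of delayed placements lie nearer B than T. Stability concerns the size of m, yet conventional error is |b + m|. Subtracting baseline error gives

√(|b|² + |m|² + 2|b||m|cos θ) − |b|,

where θ is the angle between b and m. This equals |m| only for movement directly away from the target. With a 4 cm offset, a 3 cm movement at right angles counts as just 1 cm.

To recover the movement, subtract positions before taking the distance:

Drift = |D − B|.

Since B is the reference, remove wild baseline guesses and match the groups' items on baseline error. Name drift as primary before comparing groups, and report error, |D − T|, next to it to show how accurate the memories are.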